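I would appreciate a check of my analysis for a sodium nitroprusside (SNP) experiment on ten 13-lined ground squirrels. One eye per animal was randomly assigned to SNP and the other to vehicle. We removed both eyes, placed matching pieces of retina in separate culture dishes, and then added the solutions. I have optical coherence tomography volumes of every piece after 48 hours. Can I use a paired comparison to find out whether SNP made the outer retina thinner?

Yes, a paired comparison suits this experiment. The opposite eye becomes a doubtful control when a damaging dose of SNP is injected into the vitreous of a living squirrel. Limited evidence suggests that both retinas can then be injured, which narrows the difference between them and calls for baseline scans and separate vehicle-only animals.

Your retinas were already out of the animal and in separate dishes when they met the drug. No circulation or nerve pathway connected them, so the vehicle piece is a valid reference. Pairing also removes much of the variation due to the donor's age, season, and natural retinal thickness.

1. Code the scans so that the person measuring them cannot tell which solution was used. Apply the same rules for excluding folds and cut edges to every piece.
2. Measure outer retinal thickness at several corresponding positions, using the same layer boundaries throughout. Average these to get one value per eye.
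3. For each squirrel, calculate d = vehicle thickness − SNP thickness. For a relative figure, use 1 − SNP thickness/vehicle thickness.
4. Plot the ten pairs and inspect the differences for outliers or strong skew.
5. If the differences are roughly normal, run a paired t test. The statistic is mean(d)/(s/√10), where s is the standard deviation of the differences, with nine degrees of freedom. The sample size is ten, however many positions you measured.
6. Report the mean difference with its 95% confidence interval, mean(d) ± 2.26 × s/√10. Describe any swelling or disrupted layers as well, since thickness alone can miss injury.

State the result as the effect of SNP relative to vehicle after 48 hours in culture. Both pieces went through dissection and incubation, so the comparison already accounts for that handling, and you need no additional control animals.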